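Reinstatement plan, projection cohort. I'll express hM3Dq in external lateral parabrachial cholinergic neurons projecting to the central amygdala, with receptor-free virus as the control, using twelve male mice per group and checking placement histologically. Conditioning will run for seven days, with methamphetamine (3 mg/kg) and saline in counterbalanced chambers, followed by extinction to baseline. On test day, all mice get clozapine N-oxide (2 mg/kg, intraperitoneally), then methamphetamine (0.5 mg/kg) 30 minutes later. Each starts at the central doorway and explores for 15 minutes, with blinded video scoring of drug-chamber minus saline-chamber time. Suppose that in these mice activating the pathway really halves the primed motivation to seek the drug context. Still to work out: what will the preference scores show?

Place preference was developed in rodents that move freely enough to sample both chambers, so I'd first ask whether yours still will. Strong parabrachial drive to the amygdala can cause freezing, and a mouse that stalls in the first chamber it enters gives an extreme score unrelated to seeking. That would require prolonged immobility, though. With chemogenetic activation of a subset of neurons and a stimulant prime, modest slowing is likelier, and 15 minutes allows plenty of crossings. Your central start and counterbalancing also mean that slowing should mainly add scatter. Check distance and crossings in the videos. Off-target effects of clozapine N-oxide are shared by both groups.

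The method also assumes that chamber time tracks motivation. It does so in direction, but not necessarily in proportion, especially near a ceiling. Your low prime after extinction makes saturation less likely.

I'd expect controls to reinstate clearly and the hM3Dq mice to show a smaller preference, between their extinction baseline and the control score. As a rough illustration, controls might score 200 seconds and activated mice around 100. Compare each group's change from extinction, and report attenuated reinstatement without treating the percentage drop as an exact measure of motivation.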